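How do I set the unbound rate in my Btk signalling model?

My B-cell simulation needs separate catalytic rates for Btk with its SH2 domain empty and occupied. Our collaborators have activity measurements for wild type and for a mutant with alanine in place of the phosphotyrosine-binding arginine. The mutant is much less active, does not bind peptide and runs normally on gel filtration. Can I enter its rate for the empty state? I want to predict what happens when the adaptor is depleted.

Not yet. That entry assumes an empty mutant domain behaves like an empty wild-type domain. Losing the arginine can leave an SH2 domain folded yet disturb the face that stimulates its kinase. Your basal rate could then be too low, and the model would exaggerate the effect of adaptor depletion.

Ask your collaborators to compare the two empty states directly:

1. Acquire ¹H-¹⁵N HSQC spectra of both ¹⁵N-labelled SH2 domains with no ligand, using the same buffer, temperature and concentration.
2. Using backbone assignments, compute Δδ = √[ΔδH² + (0.14 × ΔδN)²] per residue.
3. Pick out lost peaks and values roughly two standard deviations beyond the background of quiet residues.
4. See whether these fall on the SH2-kinase interface in a model of active Btk.

If only the pocket changes, your proxy is more defensible. Otherwise, leave the parameter uncertain and get rates from purified wild type with and without phosphopeptide. Do not convert shifts into a correction factor, since they also respond to charge. Evidence for this problem comes from a single Fes mutant, so yours may be fine.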